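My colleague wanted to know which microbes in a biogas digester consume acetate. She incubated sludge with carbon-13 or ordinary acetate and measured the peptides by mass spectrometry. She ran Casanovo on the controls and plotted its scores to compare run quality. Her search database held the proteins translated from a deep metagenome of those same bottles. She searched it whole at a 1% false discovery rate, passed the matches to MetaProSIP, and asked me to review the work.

Her analysis can stand. I would ask for strict score filtering before the search if de novo predictions had supplied the database entries. Such entries include wrong, equal-mass versions of real peptides, tailored to the spectra closely enough to displace the right answers. Her candidates, however, all came from DNA in the same bottles. Casanovo contributed only a quality plot, so none of its guesses competed for a spectrum, and there is no prediction cutoff to tune. She should keep the whole database and go on to assign the labeled peptides to taxa.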